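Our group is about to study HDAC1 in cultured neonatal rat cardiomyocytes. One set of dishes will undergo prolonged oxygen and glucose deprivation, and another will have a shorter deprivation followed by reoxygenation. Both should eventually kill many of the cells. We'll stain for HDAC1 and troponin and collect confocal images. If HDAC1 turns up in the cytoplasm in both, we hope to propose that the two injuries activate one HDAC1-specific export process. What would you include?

Cytoplasmic staining in injured cells can arise when one protein is released, when several are exported together, or when nuclei stop holding their contents. HDAC1 images alone could look alike in all three cases. Selectivity can differ between death settings for nuclear receptors, which makes it worth testing in each of your injuries.

Stain for the paralog HDAC2 too, first establishing that it is nuclear in your resting myocytes and recording the HDAC1 baseline. Split each cell preparation among control, deprivation and reoxygenation dishes. Use the same staining protocol and several matched times before membranes rupture.

HDAC1 leaving while HDAC2 remains means selectivity relative to HDAC2 for that injury. Should both leave, express an inert nuclear reporter. Escape would favor leakage or transport failure, and retention would favor common regulation. Should neither leave, confirm the injury and sample later.

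Test HDAC1's contribution to death in both injuries by depletion and rescue with a cytoplasmic mutant, and direct your search for a specific export pathway at the conditions where it leaves HDAC2 behind.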